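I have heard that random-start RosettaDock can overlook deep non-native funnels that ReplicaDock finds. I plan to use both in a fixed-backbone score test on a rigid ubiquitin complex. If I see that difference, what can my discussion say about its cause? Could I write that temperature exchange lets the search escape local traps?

That would claim too much. ReplicaDock also changes run length, moves, constraints and pose selection, so credit the whole protocol. Random starts probably miss these funnels because each short search stays near its starting pose and refinement is local, but they may instead reach those regions and optimise them poorly.

You can say firmly that missing such funnels can make a faulty score look correct. Refine the ReplicaDock poses and the native identically, base your verdict on that comparison, and describe any pass as provisional, since ReplicaDock can also miss basins.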